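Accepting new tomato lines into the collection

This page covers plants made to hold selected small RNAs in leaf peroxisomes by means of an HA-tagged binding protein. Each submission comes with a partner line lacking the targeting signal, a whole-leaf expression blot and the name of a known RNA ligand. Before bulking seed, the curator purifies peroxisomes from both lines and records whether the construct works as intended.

1. Accept lines whose ligand reproducibly reaches peroxisomes only with the signal, because this demonstrates delivery.
2. Confirm ligand in both total extracts and similar marker recovery, since unequal samples can mimic targeting.
3. Load more peroxisomal protein for the fusion than for the marker, titrating and recording the amounts, because little fusion may remain inside.
4. Never reject on a faint band alone. Well-expressed, efficient carriers can nearly escape detection there, even with protein-specific antibodies.
5. Test every construct, because the supporting evidence covers just two proteins in Arabidopsis.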